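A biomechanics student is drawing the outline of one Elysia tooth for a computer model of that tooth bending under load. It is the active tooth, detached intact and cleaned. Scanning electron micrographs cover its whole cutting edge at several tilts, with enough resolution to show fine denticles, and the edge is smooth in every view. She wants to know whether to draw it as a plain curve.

The sampling needed follows from what an image represents. A radula forms teeth in succession, and their edges need not match. Let d(i) be 1 if tooth i bears denticles and 0 otherwise. For n scorable teeth, the number with denticles is

D = d(1) + d(2) + … + d(n).

Calling a radula smooth requires D = 0, whereas 0 < D < n means it is mixed. Observing d(a) = 0 for the active tooth fixes only one term. Even an old descending tooth could contribute a 1. A claim about the animal therefore requires electron microscopy throughout both limbs, scored by position.

Here the object being modelled is one tooth. The quantity required is d(a) itself, so no unobserved term enters the answer. Its clean, intact edge has been resolved from several angles, giving d(a) = 0 directly.

She should select the side view, set the scale from the scale bar, trace the edge as a plain curve and check it against the tilted views. She can then label the outline with its specimen and tooth position and begin modelling.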